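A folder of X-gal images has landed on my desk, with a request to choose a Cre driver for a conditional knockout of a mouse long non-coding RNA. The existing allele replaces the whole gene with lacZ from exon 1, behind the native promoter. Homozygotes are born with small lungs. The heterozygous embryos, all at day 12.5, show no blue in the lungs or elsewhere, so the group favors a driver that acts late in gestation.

First I need in situ hybridization on day 12.5 wild types, because the case for a late driver assumes that blank embryos lack the RNA. Nobody has validated this reporter. Small lungs suggest that the deletion matters, but they say nothing about whether lacZ is expressed. At Hotair, near-complete replacement from exon 1 gives the phenotype without reporting, although the promoter remains and an exon 2 allele reports properly. That is only one locus, so I have to test ours.

I'll confirm our breakpoints and restain about five heterozygotes for up to 24 hours, with wild-type littermates and a proven lacZ line.

If the RNA is present and the positive control stains while ours stay blank, I'll suspect the allele. A late driver could then miss the period that matters, so I'll choose one that acts early in the cells the probe labels. If the RNA is absent too, I'll examine other ages before choosing. Either way, the full deletion stays useful as the reference for the conditional phenotype.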